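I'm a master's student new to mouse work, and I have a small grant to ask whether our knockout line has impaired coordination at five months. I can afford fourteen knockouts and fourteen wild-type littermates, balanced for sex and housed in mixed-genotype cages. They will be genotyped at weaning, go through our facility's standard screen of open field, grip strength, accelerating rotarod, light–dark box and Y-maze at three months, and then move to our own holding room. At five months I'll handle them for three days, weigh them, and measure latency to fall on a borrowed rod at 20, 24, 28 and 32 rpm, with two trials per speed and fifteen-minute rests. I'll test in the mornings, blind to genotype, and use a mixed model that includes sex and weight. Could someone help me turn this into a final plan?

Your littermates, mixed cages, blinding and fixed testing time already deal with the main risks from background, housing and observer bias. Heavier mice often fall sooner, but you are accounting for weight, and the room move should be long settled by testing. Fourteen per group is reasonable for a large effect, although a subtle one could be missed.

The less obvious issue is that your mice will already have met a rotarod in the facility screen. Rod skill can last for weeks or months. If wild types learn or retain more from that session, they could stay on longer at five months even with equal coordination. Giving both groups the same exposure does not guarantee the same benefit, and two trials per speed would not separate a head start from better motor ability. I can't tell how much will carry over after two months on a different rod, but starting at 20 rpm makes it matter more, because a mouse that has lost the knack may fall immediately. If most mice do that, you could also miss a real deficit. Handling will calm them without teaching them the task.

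Before adding practice to solve that, consider what practice would do for a mouse that really is poorly coordinated. If it can still learn, it may find a way to stay on as long as its littermates. Training could therefore erase the difference you want to detect, and the facility's accelerating trials are already training. I cannot say that so little would be enough, but it would leave a null result ambiguous.

Arrange for your cohort to skip the rotarod part of the screen, and keep them off any rod until the five-month test. Deal with the risk of immediate falls by trying the borrowed apparatus on a few spare, untrained wild types of similar age, lowering the speed range beforehand if they cannot manage it. Then handle, weigh and test the study mice blind as planned, with trial in the model and mouse as a random effect. Neither a difference nor its absence could then be put down to skill retained from the screen.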